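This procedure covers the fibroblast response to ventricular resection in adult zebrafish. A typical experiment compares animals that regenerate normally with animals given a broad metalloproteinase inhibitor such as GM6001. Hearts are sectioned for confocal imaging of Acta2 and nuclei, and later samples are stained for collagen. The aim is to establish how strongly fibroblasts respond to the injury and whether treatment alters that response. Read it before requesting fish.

Plan separate measurements for fibroblast activation and Acta2. During regeneration, fibroblasts expand and induce postnb and fn1a/b, yet acta2 induction is undetectable. Under GM6001, interstitial Acta2+ cells become more common but show no col1a2 reporter labelling. Counting Acta2 alone can thus both overlook real activation and suggest a conversion that has not occurred.

1. Request col1a2 or tcf21 reporter fish. This choice matters most, because every later step needs an independent fibroblast label. Remember that tcf21 also marks epicardium.
2. Image an endothelial marker such as fli1a alongside the reporter, Acta2 and nuclei. Endocardium makes col1a2 and pdgfra transcripts, and endothelial cells vastly outnumber fibroblasts.
3. Collect uninjured hearts, plus vehicle and treated hearts at three and seven days, to distinguish injury effects from drug effects.
4. Locate Acta2+ vascular smooth muscle to verify the stain. Then exclude vessel-associated positives, since they are normally present.
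5. Assign approximately 650 cells per heart to reporter-only, Acta2-only, double-positive or negative classes, so that overlap is measured cell by cell.
6. Calculate fibroblast share = double-positive cells / all Acta2+ cells. This estimates how much of the signal belongs to fibroblasts. Expect nearly none, but report what you find.
7. Confirm absent overlap by lineage tracing or a second marker, because reporters can miss cells.
8. Quantify fibroblast abundance and postnb and fn1a/b within fibroblasts. Base conclusions about activation on these values, since they do change with injury.
9. Report unassigned cells as "interstitial Acta2+ cells of undetermined identity". Do not write "myofibroblast-like", because staining establishes neither origin, contractility nor a role in scarring.

This guidance rests on single-cell expression data and first-week co-staining with one reporter and one nonspecific drug. Measure overlap again for cryoinjury, later stages or other causes of regenerative failure.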